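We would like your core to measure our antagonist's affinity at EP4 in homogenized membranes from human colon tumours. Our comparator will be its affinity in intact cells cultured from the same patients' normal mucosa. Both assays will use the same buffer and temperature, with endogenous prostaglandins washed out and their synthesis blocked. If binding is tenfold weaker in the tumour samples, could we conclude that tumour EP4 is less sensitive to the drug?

Tumour-derived PGE2 competing for the receptor would be most people's first objection, but your washing and synthesis block address it.

The groups also differ in how they are prepared. Whenever handling can alter the quantity being measured, its effect gets credited to the biological difference that accompanies it. Only your tumour cells will be broken, so any weakening from homogenization would be read as drug resistance.

Prostanoid receptors can lose affinity through disruption alone, even in identical buffer. Agonists may need 10 to 30 times the concentration in membranes, and EP4 antagonist binding can weaken about tenfold, enough to account for your whole result. This unexplained effect comes from HEK293-derived cells, and other labs' results are mixed, so it needs checking in colon.

Please send normal and tumour tissue for identical homogenization, plus normal cells that we can split and assay intact and homogenized. We will titrate from 0.3 to 1,000 times the intact-cell value, solubility permitting. Attribute a difference to the tumour only if it persists between matching preparations.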